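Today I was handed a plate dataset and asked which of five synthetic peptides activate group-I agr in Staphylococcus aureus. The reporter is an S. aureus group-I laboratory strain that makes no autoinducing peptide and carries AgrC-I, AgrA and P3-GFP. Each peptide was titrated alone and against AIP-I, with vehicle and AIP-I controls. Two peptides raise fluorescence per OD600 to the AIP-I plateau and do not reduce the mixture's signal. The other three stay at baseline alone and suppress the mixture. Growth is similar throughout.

I would distrust an activator call if AgrC and AgrA had been moved into Bacillus subtilis, where native inhibitors such as AIP-III can activate alone and basal AgrA activity can compress the range. These readings come from S. aureus itself, so there is no change of host to account for.

I can read them as usual. I will subtract vehicle, scale to the AIP-I response and fit the curves. I will report the first two peptides as activators with EC50 values and the other three as inhibitors with IC50 values.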